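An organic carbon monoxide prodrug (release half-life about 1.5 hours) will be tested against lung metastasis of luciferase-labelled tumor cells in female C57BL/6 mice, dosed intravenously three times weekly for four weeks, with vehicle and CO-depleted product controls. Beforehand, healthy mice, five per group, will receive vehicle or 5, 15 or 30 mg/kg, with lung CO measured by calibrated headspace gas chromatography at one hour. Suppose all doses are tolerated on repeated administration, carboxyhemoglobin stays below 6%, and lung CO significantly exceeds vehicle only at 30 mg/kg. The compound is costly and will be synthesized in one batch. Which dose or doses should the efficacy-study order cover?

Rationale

The order must supply whichever doses could plausibly suppress metastasis, because there will be no second batch. The pilot appears to favour 30 mg/kg alone, as the only dose with demonstrated lung delivery. That choice holds only if a detectable rise in whole-lung CO is necessary for efficacy.

Sampling time is unlikely to have distorted the ranking. At one hour, about 37% of the prodrug will have released its CO and release will still be under way, so the measurement is reasonably placed. Toxicity does not narrow the range either, since repeated dosing is tolerated and carboxyhemoglobin remains below 6%. Activity of the organic scaffold could mimic a CO effect, but the depleted product control addresses that.

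The meaning of the negative measurements is the real difficulty. Headspace analysis totals the CO in a sample, including endogenous CO and any bound to hemoglobin in retained blood. Calibration makes that total accurate without making it a measure of action on tumor cells. If 30 mg/kg only modestly exceeds background, an increment one half or one sixth as large could easily be missed with five mice. Moreover, the prodrug may release CO beside or within circulating tumor cells, or act through platelets and immune cells, none of which healthy lung represents well. Nothing in the pilot establishes the exposure needed for benefit, and a signalling response could plateau or even reverse at the highest dose.

The cost of keeping the range is limited. Twelve injections in a 20 g mouse consume 7.2 mg at the top dose, 3.6 mg at the middle and 1.2 mg at the lowest. Both lower arms together therefore add two thirds to the prodrug requirement.

The order should cover 5, 15 and 30 mg/kg, with enough additional material for a depleted control matched to the top dose. Efficacy at the lower doses remains uncertain, but confidence is high that this pilot cannot justify excluding them.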